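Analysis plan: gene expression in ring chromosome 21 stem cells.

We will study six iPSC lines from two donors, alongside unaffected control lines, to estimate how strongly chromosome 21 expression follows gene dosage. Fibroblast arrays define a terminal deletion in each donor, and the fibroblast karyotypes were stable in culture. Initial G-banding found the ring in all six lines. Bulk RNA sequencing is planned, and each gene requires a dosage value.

Dosage will be measured in every line from the harvest that supplies its RNA. Sister chromatid exchange can produce dicentric or interlocked rings, which break, rearrange or disappear. Banding samples only dividing cells and resolves ring content poorly, so donor-based labels could be wrong across much of the chromosome even with a ring in every metaphase. Stable fibroblasts or sibling clones will not exempt any line.

1. We will harvest at the earliest practical passage and split each suspension for DNA and RNA. Early harvests still require testing, since changes can appear by passage five.
2. Each DNA sample will be run on a copy-number array with SNP probes and compared with its donor's profile.
3. Segment log2 ratios, L, will be converted to mean copy number, C = 2 × 2^L. Regions of known copy number will calibrate noise and compression. For simple one-copy losses, the affected fraction is approximately f = 2 − C.
4. Genes will be labelled one-copy or two-copy only where their segment fits within noise. Intermediate values will be modelled continuously, and gains marked separately.
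5. Two copies with chromosome-wide loss of heterozygosity will be classified as isodisomy, which restores even the deleted ends. Other chromosomes will be inspected, particularly for trisomy 12 or 17.
6. Results will be compared with metaphase counts. Marker chromosomes suggest fragmentation, although their absence does not exclude it. The matched array will decide disagreements about bulk dosage.

If matched DNA fails, donor labels will be provisional. We will look for runs of reduced expression and allelic imbalance at donor-heterozygous SNPs, where the expected ring allele fraction is (1 − f)/(2 − f). This fallback is unvalidated, and expression-derived labels will never enter the dosage test.

Evidence is too limited to predict which lines will change. Donor breakpoints will be retained wherever matched DNA confirms them, and expression will be regressed on measured dosage.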